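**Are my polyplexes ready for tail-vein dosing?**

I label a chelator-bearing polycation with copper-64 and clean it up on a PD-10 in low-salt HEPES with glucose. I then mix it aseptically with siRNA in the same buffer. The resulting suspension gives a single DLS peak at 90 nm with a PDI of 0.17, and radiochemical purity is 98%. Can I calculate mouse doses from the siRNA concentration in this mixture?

**Best answer:** Yes, you can. A PD-10 becomes a concern when already assembled polyplexes are eluted in PBS, which can produce micron-sized aggregates. Those preparations need 0.22 µm filtration and a fresh concentration measurement. Yours are assembled after the column, so the particles never touch resin or PBS, and your size reading describes the suspension you will actually inject. Multiply the dose per kilogram by body mass and divide by the mixture's siRNA concentration. Check the volume limit and the activity per syringe, then proceed as planned.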